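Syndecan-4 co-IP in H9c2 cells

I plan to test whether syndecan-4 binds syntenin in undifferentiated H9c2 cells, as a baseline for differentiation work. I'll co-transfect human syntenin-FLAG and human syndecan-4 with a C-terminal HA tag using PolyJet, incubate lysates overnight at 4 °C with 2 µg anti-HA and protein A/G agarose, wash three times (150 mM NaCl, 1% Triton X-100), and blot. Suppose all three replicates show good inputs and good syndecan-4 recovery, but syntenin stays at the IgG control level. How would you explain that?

Let's start from the empty lane and work backwards. The inputs tell us both proteins were made, and the recovery tells us the antibody caught HA. Neither tells us that the bait still has a working binding site.

So we draw the syndecan-4 tail, ending in EFYA. Syntenin's PDZ domains recognize those residues at the extreme C-terminus, with the terminal alanine and its free carboxylate tucked into the binding pocket. When we append HA, that carboxylate becomes a peptide bond and the motif becomes internal. We would expect that to largely abolish binding while leaving every control looking fine. Endogenous rat syndecan-4 might dimerize with our bait and bring along a little syntenin, but probably too little to see.

Could we instead be washing the complex away? Individual PDZ contacts are weak, and syntenin benefits from clustered syndecan tails, so Triton washes could cost us signal. That becomes worth pursuing if an intact tail also fails, but gentler washing won't restore a missing terminus.

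The likeliest explanation is therefore a false negative caused by the C-terminal HA tag, which tells us nothing about native binding in undifferentiated H9c2 cells. We should move HA into the ectodomain, after the signal peptide cleavage site and clear of the glycosaminoglycan attachment sites, leaving EFYA free. Then we run that construct beside a version lacking the terminal alanine or all of EFYA. We expect syntenin to come down with the intact tail only, and that construct becomes our baseline for differentiation.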